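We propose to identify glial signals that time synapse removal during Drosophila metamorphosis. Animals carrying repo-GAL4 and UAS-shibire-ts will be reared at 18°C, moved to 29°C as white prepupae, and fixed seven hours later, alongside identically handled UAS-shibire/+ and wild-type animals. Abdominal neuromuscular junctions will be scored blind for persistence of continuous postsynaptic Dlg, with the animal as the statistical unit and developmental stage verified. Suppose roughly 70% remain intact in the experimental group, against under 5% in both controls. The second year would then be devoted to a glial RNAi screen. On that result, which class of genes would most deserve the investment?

The tempting reading is that blocking glial dynamin prevents synapse removal, which would point to engulfment genes or, since Dlg here lies mainly in muscle, to secreted signals. Either choice depends on the persistence actually being caused by shibire in glia.

Heat alone is an unlikely cause because the controls receive the same shift. Verified staging makes a general developmental delay less likely, while blind scoring by animal makes so large a difference hard to attribute to bias or chance. The UAS-shibire/+ group covers that insertion and its leaky expression.

Neither control, however, carries repo-GAL4. The usual driver is an insertion at repo itself, a gene that governs glial differentiation, and it produces abundant GAL4 in glia throughout development. Its chromosome is also normally kept over a balancer, where other variants can accumulate. A dominant effect of the insertion, GAL4 or that background would give exactly the proposed result without any involvement of dynamin. At a single seven-hour time point, a modest lag in junction disassembly could produce a large difference in the percentage intact while external staging looked normal. The same driver would then be present in every cross of the screen, making unrelated knockdowns appear to preserve synapses.

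On this result, no gene class yet deserves the year. A driver effect is a serious possibility, though these data cannot show whether it is the cause. The next experiment should compare repo-GAL4/+ under the identical shift and repeat the shibire block with an independent glial driver. If the driver alone preserves Dlg, the rationale for the screen falls away. If it behaves normally and the second driver reproduces the effect, secreted ligands and their release machinery would be the best provisional investment.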